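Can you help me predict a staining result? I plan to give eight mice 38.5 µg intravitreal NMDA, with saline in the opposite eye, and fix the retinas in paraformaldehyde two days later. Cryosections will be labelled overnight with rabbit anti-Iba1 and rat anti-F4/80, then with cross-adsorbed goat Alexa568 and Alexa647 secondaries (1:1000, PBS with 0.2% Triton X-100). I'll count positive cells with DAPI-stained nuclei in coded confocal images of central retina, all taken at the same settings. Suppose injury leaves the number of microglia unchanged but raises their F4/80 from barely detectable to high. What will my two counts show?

We count a cell when its staining clears a threshold, so let's compare the markers. Iba1 is already bright in resting microglia, while F4/80 starts near the detection limit. If a section holds roughly 20 microglia, we might see all 20 with Iba1 in either eye, but only a few with F4/80 until injury brightens the rest.

Could autofluorescence or stray secondary antibody fake that rise? It would have to create a dozen or so convincing nucleated cells per section. With dilute, cross-adsorbed secondaries, neither directed against mouse IgG, and red and far-red detection, that is unlikely. Much retinal autofluorescence also lies in the outer segments and pigment epithelium, away from the microglia.

We should also consider recruited monocytes, since about 260 nmol of NMDA is a substantial injury. They can carry both markers, so they would add to both counts without erasing the contrast between them.

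We should expect Iba1 counts to be about equal between eyes, apart from any recruited cells, and F4/80 counts to rise sharply from near zero towards the Iba1 count. That rise reflects existing microglia becoming detectable, so we can best report it as the fraction of Iba1-positive cells that are also F4/80-positive.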